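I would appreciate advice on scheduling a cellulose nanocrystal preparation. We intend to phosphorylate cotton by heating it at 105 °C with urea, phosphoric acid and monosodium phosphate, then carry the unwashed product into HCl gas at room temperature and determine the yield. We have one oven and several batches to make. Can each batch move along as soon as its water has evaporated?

No, each batch should get 72 hours at 105 °C, because curing continues long after drying. When that cure is cut short, the unwashed cotton blackens nearly instantaneously in HCl gas, and you cannot undo it. The full period prevents this.

Vent the oven, note the starting time, and leave the material in through both early dryness and mild surface browning. Then blend it and allow it to absorb ambient moisture before admitting the gas. Build your calendar around three oven days per load.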